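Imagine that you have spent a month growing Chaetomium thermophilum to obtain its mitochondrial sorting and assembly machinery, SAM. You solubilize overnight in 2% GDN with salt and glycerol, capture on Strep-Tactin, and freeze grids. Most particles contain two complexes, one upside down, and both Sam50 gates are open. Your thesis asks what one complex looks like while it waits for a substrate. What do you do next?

You go back to the membranes and put 200 mM arginine in the buffer before the detergent goes in. Check the pH, stay cold, and keep that concentration in the wash and the elution. You can drop it at gel filtration.

Why not just classify harder? Because you would throw away most of your particles. And you cannot trust the pairs, since those barrels joined through their edge strands after extraction, and the contact may be what holds the gates open. Arginine probably weakens such contacts. We don't know that it separates existing pairs, which is why it goes in first.

Now, expect a shift toward single copies, with some dimers left. Run treated and untreated preparations on blue-native PAGE, including the concentrated samples, and check the subunits on a denaturing gel.

How would you find such an additive for another protein? Heat it with candidates from 20 to 95 °C at one degree per minute, watching unfolding and aggregation against buffer and water controls. Then try the hits during extraction, because a melting curve cannot count copies.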